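A brain imager would naturally assume that activity following a chosen option's worth represents that worth. Yet people are also surer about better options, and the activity follows their confidence. Unless both enter the regression, worth can receive too much credit. Generally, a contribution set by assumption biases those that are estimated.

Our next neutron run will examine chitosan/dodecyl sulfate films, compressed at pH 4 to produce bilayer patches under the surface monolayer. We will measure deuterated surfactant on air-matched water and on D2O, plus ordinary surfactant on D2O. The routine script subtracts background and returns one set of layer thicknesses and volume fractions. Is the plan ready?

The script sets all differences between samples to zero, so any real ones must be attributed to something else. Isotope-dependent coverage would be the omitted confidence, and monolayer-bound chitosan the miscredited quantity. Unlike the imager, we need extra parameters rather than an extra measurement.

Amend the script first. With polyethylene imine, agreement near 40% coverage in two contrasts can accompany none detectable for deuterated surfactant on D2O. The mechanism is unproven, and chitosan needs its own check.

1. Simulate each contrast, starting without patches or their polymer.
2. Share chain, headgroup and bound-polymer parameters, and the extended layers' thicknesses.
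3. Let patch surfactant and patch polymer fractions vary by contrast, with lower bounds of zero.
4. Keep them separate only if the fit is clearly better than with shared values.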